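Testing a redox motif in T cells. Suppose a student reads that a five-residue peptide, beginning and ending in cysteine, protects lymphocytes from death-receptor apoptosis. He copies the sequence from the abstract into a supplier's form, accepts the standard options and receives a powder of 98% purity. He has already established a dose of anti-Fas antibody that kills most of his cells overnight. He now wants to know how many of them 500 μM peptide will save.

The standard options leave both peptide ends free, whereas an abstract's bare sequence often stands for a capped molecule. With terminal cysteines, the capped form can protect while the free form severely damages cells. At 500 μM he should expect toxicity and little rescue, whatever the purity. He should compare his certificate with the full methods and order the peptide N-acetylated and C-amidated. Because evidence for this toxicity is thin, he should titrate each form alone from 10 to 600 μM, testing protection only where viability remains about 90% of untreated or higher.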